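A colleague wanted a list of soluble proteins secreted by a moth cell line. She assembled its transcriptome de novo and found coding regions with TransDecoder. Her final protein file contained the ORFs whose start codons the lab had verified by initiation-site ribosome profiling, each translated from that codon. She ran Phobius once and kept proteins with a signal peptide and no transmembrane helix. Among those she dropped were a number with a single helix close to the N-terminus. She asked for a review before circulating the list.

Her single pass is appropriate, and the list can go ahead.

The dropped proteins with an early helix deserve a moment's thought. When a start rests on TransDecoder's prediction alone, it can lie upstream of the real one. The added residues move a signal peptide away from the N-terminus, and Phobius may then report it as a membrane helix. In that situation, one trims to the nearest methionine upstream of the helix and repeats the prediction before discarding anything.

Here, however, every sequence was translated from an experimentally verified start codon. Phobius has already seen the N-termini that the cells make, so there is no spurious extension to remove. Trimming would delete real residues and could make a true membrane anchor pass for a signal peptide.

She should finish in the ordinary way.

1. Keep the sequences as they are, and use the existing Phobius output.
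2. Retain the proteins with a predicted signal peptide.
3. Remove those that also have a transmembrane helix, since she wants soluble products.
4. Leave out the proteins with an early helix and no signal peptide, recording them as predicted membrane proteins.
5. Confirm cleavage sites with a second predictor for any candidates that will go on to bench work.
6. Collapse identical proteins from different transcript isoforms so that they are not counted twice.

The note accompanying the list should say how the starts were established, because that is what justifies filtering directly. It should also describe the list's scope. It covers only assembled transcripts with a verified start, so weakly expressed genes may be underrepresented, and it omits proteins exported without a signal peptide. Finally, the entries are predictions, and some proteins that enter the secretory pathway stay inside the cell. None of these limits calls for changing a start site.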